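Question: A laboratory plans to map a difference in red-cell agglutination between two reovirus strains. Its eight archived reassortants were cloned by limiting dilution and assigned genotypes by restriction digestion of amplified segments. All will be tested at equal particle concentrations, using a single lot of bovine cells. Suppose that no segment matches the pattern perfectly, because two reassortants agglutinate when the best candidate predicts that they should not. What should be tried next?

Model answer: Unequal virus input is the first explanation most would offer, but particle concentrations are matched. The exceptions, however, are exceptions only if their labels are complete, and those labels come from sampling a few sites in supposedly uniform cultures. An unseen subpopulation can supply an activity that the recorded genotype lacks.

The two stocks might therefore contain some virus with the agglutinating parent's version of the candidate segment. Taking them at face value would lead to an unnecessary model involving several genes.

Influenza reassortants prepared this way can retain both versions of a segment at levels detectable by ordinary sequencing, probably because several particles seed one culture, and they often carry amino acid changes. The same is only a suspicion in reovirus, but it can be tested directly.

The laboratory should sequence all ten segments from the assayed passages and its parental stocks, looking in the raw reads for both alleles at successive sites and for new mutations. It should then plaque-purify again, and genotype and assay several subclones. A mixture should separate into positive and negative clones that follow the segment. If all remain positive, it should compare independently derived reassortants of that genotype before invoking a second gene.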